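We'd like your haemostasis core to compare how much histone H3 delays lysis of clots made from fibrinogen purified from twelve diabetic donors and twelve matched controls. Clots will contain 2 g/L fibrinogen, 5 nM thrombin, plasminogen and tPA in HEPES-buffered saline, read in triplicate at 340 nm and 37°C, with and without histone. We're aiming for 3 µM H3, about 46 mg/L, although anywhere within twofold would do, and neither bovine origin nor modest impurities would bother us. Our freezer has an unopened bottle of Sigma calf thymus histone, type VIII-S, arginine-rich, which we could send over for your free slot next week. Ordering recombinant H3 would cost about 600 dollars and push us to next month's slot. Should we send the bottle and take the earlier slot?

Our tolerances dispose of the easy objections. Bovine H3 is essentially the same as human, an unopened bottle kept frozen is unlikely to have deteriorated much, and ordinary amounts of salt and water in the powder should fit within a twofold dosing margin. Histones can change clot turbidity, but we can measure lysis against each clot's own maximum, and would have to with recombinant protein too.

The harder question is whether the powder is mostly H3. “Arginine-rich” describes a fraction from a classical solubility separation of thymus histones. It is traditionally associated with H3, but H4 is also arginine-rich, and such fractions can carry other histones and cleavage products. The name alone therefore doesn't tell us that the impurities are modest. If we weigh out 46 mg/L, at least half must be H3 to reach our lower limit of 1.5 µM.

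Could we just add more? That would also add more of any other histones, which are strongly cationic and could themselves alter fibrin structure and lysis. Would using one bottle for everyone rescue us? It keeps the diabetic and control comparison fair, but we could not attribute the delay to H3, and the histone-free wells would never reveal the problem. We would risk spending twenty-four donor preparations on a different question.

None of this shows that the bottle is unsuitable, and a day's check costs much less than 600 dollars and a month. So we should hold next week's slot and, before sending anything, run the powder on a reducing 15 to 18% SDS gel with Coomassie staining, beside a core histone or H3 standard. We send it if intact H3 clearly dominates, adjusting the dose for its share, and otherwise order recombinant and take next month's slot. I'm confident the check is warranted, but can't predict from the label whether this lot will pass.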